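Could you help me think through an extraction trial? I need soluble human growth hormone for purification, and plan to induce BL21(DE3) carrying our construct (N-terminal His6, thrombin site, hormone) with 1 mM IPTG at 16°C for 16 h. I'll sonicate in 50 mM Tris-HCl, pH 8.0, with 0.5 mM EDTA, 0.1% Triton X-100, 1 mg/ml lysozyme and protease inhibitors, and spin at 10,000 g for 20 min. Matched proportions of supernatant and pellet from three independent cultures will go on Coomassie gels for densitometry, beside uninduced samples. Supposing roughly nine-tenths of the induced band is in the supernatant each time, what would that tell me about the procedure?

Induction at 16°C slows synthesis and weakens the hydrophobic interactions that drive aggregation, giving the hormone more time to fold. Lysozyme and sonication open the cells, a little Triton helps release loosely associated protein without dissolving true inclusion bodies, and your spin pellets those bodies along with unbroken cells. Matched loading therefore measures the extractable share directly, and the uninduced lanes identify your band, at roughly 24 kDa.

Nine-tenths in the supernatant across three cultures would tell you that the procedure reproducibly delivers about 90% of your product in soluble form. Could the tag and thrombin site be contributing? They are short and lack the solubilising power of a partner such as MBP, although they could shift the percentage. That would matter if you switched to expressing untagged hormone, but the tagged protein is what you need to extract, and any cleavage comes afterwards.

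You can take that supernatant forward to purification with no need for denaturation and refolding, and there is little to gain by working up the pellet.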